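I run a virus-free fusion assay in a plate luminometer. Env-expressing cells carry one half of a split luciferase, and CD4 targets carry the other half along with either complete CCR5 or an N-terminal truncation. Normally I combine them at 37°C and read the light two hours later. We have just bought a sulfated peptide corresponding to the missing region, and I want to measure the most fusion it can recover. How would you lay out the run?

The signal from peptide-rescued fusion appears to be limited by a slow step, engagement of truncated CCR5, which proceeds only once peptide is bound. That step seems to need hours, and at 37°C Env probably decays in the meantime. Your normal schedule could therefore read severalfold low, whatever the detector. Give the cells time together while fusion is arrested, with peptide present for all of it.

1. Run a temperature series for each target line, including truncated CCR5 with peptide, and choose the warmest setting that prevents fusion. This should be near 27°C for truncated and 18°C for complete CCR5. Use separate plates, because the truncated receptor engages poorly at the colder setting.
2. Dispense peptide together with the cells, starting at 200 μM. Include truncated targets without peptide, and use effectors lacking Env as blanks.
3. Keep each plate at its arrest temperature for two hours.
4. Add saturating gp41 fusion inhibitor to a few wells immediately before warming. Their final signal should stay near the blank.
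5. Incubate at 37°C for two hours with the peptide still present, then read all plates at the same temperature.
6. Using blank-subtracted light, L, within the linear range, calculate percent rescue as 100 × [L(truncated with peptide) − L(truncated alone)] / L(complete). Check that reporter expression is comparable, and match or report coreceptor density.

The schedule has been established with very few Envs, so test it on yours. Include your usual 37°C run and wells that receive peptide only for the final 30 minutes of the hold, where you should expect little benefit. Try longer holds until the ratio stops rising. An Env that already uses peptide efficiently will gain less. The plateau tells you what is recoverable under favorable conditions, which may exceed what happens at body temperature.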